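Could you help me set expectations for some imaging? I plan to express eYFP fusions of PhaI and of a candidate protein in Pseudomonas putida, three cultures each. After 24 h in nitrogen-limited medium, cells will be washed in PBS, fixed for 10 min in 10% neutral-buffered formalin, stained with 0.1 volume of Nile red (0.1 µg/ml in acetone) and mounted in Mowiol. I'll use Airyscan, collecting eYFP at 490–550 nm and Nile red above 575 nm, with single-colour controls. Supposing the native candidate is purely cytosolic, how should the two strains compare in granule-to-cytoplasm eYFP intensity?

The comparison depends on where each fusion can go. PhaI is a phasin that coats the surface of PHA granules, which should be plentiful after 24 h of nitrogen limitation with excess carbon. A soluble protein fills the space around them and cannot enter the polymer.

One concern is that eYFP itself might collect on granules during fixation and staining, making both fusions look associated. To mislead you, it would have to move a substantial share of the cytosolic pool. That is unlikely, because eYFP is a soluble barrel with a hydrophilic surface, and native granules are already coated with protein. Formalin also crosslinks it roughly in place before it meets the acetone, which at about 9% is too dilute to unfold much of it.

Nile red could also leak into the eYFP channel, since it absorbs blue-green light and its emission shifts shorter in hydrophobic surroundings. However, you have only about 9 ng/ml of dye, and most emission from stained PHA lies above 550 nm. I would expect a small contribution, which your Nile-red-only control will measure.

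Finally, granules a few hundred nanometres across are not much larger than Airyscan's lateral resolution and are comparable to its axial resolution. Cytoplasmic light will therefore blur into them, and cytoplasm squeezed between them may resemble rims. This reduces the contrast, but should not make those rims brighter than open cytoplasm.

You should therefore see a clearly higher granule-to-cytoplasm ratio for PhaI than for the candidate. PhaI should be well above 1, probably severalfold as a rough estimate, with rings around large granules and spots on small ones. The candidate should be about 1 or below, with diffuse fluorescence and dim holes where the larger granules sit. Include the granule edge in your masks for both strains, since that is where PhaI resides.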